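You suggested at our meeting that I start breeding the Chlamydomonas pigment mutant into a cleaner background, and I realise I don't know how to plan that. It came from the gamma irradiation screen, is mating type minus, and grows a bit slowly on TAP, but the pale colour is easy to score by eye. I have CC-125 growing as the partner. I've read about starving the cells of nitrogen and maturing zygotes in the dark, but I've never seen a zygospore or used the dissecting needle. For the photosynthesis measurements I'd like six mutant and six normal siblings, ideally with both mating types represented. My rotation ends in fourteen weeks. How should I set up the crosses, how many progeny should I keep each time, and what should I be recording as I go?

Plan on three successive crosses to CC-125, which is mating type plus, at about three weeks each. That leaves two weeks for mishaps and three for measurements. Three crosses remove about 88% of the unlinked background mutations, and two remove 75%, so stop at two if you fall behind.

Resuspend fresh cells of each parent separately in nitrogen-free medium and leave them overnight in light, keeping it dim for the mutant and starting its culture a few days earlier. Check that both swim, mix equal numbers, and spot onto 3 to 4% agar after one, two and three hours. A skin on the leftover mixture next morning is a good sign of mating. Give the plates a day of light, then five to seven days in foil, keeping spares.

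Scrape off the vegetative cells with a razor blade. The zygospores stick to the agar and look larger, rounder and thicker walled. Move some to TAP, kill stray cells with about 30 seconds of chloroform vapour in a fume hood, and germinate overnight in light. Practise dissecting on the first cross, with someone showing you, and aim for ten tetrads. If the needle defeats you, spread the germinated cells and pick single colonies, which is fine for backcrossing. Grow progeny in dim light and wait for the small colonies, or you will select against your mutant.

From each intermediate cross, keep about twelve pale progeny, determine mating type by PCR or test mating, and take one minus forward with two backups. From the last, keep about sixteen of each colour and choose three plus and three minus of each, from several zygotes and without favouring the most vigorous. Maintain the original mutant throughout.

Record parents, dates, light level, germination, and each isolate's tetrad, colour, mating type and growth. Two pale to two green in complete tetrads indicates a single nuclear locus. Note especially whether slow growth ever separates from paleness, since that would reveal a second mutation. Gamma rays can leave rearrangements and other damage that kill some progeny, so if many die and one colour or mating type is scarce, use those counts to scale up the next cross.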